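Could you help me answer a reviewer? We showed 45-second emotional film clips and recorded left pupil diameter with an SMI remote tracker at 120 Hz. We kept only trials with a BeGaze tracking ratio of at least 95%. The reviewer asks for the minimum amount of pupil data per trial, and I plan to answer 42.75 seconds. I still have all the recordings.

Your cutoff guarantees no minimum. SMI doesn't count blink-labeled samples as lost and apparently sets no limit on blink length, so long dropouts can pass as blinks. Even at 98%, over a third of one eye's data can be absent.

Export the raw left-eye samples, count those with a positive diameter and no blink label, and divide by 120 for seconds. Divide again by 45 for coverage. Review low-coverage trials and, as a starting rule, drop any with a blink over 5,000 ms. Give the reviewer the smallest remaining counted duration.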